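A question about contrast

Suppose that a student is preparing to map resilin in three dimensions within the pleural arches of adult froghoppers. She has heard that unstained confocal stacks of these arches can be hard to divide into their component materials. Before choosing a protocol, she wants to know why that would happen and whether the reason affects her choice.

Chitinous cuticle in these arches fluoresces blue at 405 nm, so blue alone cannot identify resilin. Contrast between the materials also appears poor, but the cause is unsettled. Their emissions may overlap, or 405 nm may excite resilin weakly. Her choice does not depend on which is right. She should stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100, map resilin at 488 nm (collecting 520–580 nm), and record cuticle at 405 nm (collecting 410–465 nm).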